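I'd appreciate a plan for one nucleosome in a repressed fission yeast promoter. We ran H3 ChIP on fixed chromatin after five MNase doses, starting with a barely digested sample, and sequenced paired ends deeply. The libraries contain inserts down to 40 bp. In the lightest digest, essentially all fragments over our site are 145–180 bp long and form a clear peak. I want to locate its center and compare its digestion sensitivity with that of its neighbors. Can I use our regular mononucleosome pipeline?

Yes. That pipeline misleads when a fragile particle is already cut below about 140 bp in the lightest digest, so that its site looks empty. Your libraries retain short inserts, yet this site yields full-length fragments, so the usual window captures your particle.

Select 140–200 bp fragments and normalize each digest to counts per million. Locate the center from fragment midpoints. Plot the peak's signal against log MNase dose alongside its neighbors, allowing for GC differences. A steeper decline indicates greater relative sensitivity to digestion, though it does not measure absolute occupancy.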